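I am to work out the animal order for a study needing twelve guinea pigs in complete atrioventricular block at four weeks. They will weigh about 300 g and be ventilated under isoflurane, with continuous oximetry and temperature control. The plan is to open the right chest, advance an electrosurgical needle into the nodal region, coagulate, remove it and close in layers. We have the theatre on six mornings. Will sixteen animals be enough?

Anaesthesia is the usual fear with guinea pigs, but ventilation and monitoring are already provided for. My arithmetic depends more on the step where a heated instrument is buried in a wall that holds back blood, and then pulled out. Coagulating tissue bonds to hot metal, so a small entry hole can become a tear on exit.

Here that wall is the heart. In rats, an energized needle can kill half or more by bleeding and leave few with lasting block, although results are mixed and some labs manage well with needles. For guinea pigs I can only suspect the same. Still, twelve from sixteen assumes three successes in four, and I could use all six mornings without filling the group.

Lasting block in rats needs no penetration, so I'll propose a surface pilot before ordering. The rat method uses a wire 0.8 mm across, polished round and rested on the myocardium between the aortic root's fat pad and the aorta, at 20 W in coagulation mode for 5 seconds. I mustn't simply scale up the tip, because in a 200 g rat a 2 mm one usually touches the aorta and causes fatal haemorrhage.

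I'll check landmarks and clearance in guinea pig cadavers, then try the 0.8 mm blunt tip in a few animals, recording bleeding and four-week block. The order will be twelve divided by the fraction of all operated animals that are alive and still blocked.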